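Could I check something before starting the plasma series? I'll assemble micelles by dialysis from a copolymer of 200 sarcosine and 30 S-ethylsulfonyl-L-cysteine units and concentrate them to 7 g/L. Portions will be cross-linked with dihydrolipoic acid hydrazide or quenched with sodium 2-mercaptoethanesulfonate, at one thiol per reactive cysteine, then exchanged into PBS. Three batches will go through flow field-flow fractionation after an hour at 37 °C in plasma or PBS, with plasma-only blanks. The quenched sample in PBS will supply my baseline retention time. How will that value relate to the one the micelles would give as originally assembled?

Let's draw what holds these micelles together: 30 water-insoluble, protected cysteines attached to 200 soluble sarcosines. A thiol displaces ethanesulfinate from each cysteine and leaves a disulfide. With dihydrolipoic acid hydrazide, we bridge chains inside the core. We might change its size slightly, but the long corona should prevent particles from joining and dominate their hydrodynamic size.

Now we draw the quenched product. Each reacted side chain ends in a negatively charged sulfonate, so at one thiol per cysteine we install up to 30 charges per chain, with no bridges. We have turned the core-forming block into a water-soluble polyelectrolyte. Could backbone hydrogen bonding or incomplete reaction preserve it? Some aggregates might survive, but even half conversion gives about 15 charges per block, and screening by PBS won't restore the lost hydrophobicity.

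Would our controls tell us? All three batches could agree and the plasma blanks could be clean, because the change happens before either incubation. We never measure the original micelle.

We should therefore expect the quenched sample to be largely single chains of roughly 21 to 22 kDa, or small clusters. It will elute considerably earlier than the original micelles, possibly near the void peak, and recovery may fall depending on the membrane cutoff. For the baseline, we should run freshly assembled, untreated micelles under the same conditions. If we need an unreactive, non-cross-linked control, we can try a neutral, hydrophobic monothiol and confirm its size before starting the plasma series.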